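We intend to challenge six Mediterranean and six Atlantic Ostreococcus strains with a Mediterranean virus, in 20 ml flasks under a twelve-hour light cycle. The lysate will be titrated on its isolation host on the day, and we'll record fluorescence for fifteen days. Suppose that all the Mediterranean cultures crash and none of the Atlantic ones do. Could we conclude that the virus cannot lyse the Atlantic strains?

Best answer: Reviewers might first ask whether the lysate was active, and your same-day titration answers them.

My difficulty is the step from "did not under these conditions" to "cannot". An interaction that goes unseen in one setup may be plain in another, so negatives travel poorly. Your geographical boundary would rest entirely on six flask negatives. The Atlantic strains might just be less susceptible, and you would be reporting a difference of degree as an absolute barrier.

You could conclude only that they showed no detected lysis in liquid. In this alga, a virus can leave a flask green yet clear the same strain in soft agarose. The explanation is unsettled, and now and then the discrepancy runs the other way.

Alongside the flasks, put all twelve strains into 0.15% agarose, spot 3 µl of the same lysate twice on each, and look after seven days. If an Atlantic lawn clears, repeat with serial dilutions. Concentrated lysate might clear a spot without replicating, whereas discrete plaques at high dilution indicate propagation. Present the geographical pattern for each format separately, and call reproducible mismatches assay-dependent.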